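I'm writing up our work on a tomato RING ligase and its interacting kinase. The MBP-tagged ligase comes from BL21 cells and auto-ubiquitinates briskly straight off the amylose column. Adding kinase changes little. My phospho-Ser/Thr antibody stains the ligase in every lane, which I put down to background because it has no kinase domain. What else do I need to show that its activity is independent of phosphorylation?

Proteins made in E. coli can apparently acquire Ser/Thr phosphate from host kinases, so they need no kinase domain to arrive modified. Your background could be real phosphate that has already switched the ligase on, leaving your kinase little to do. This is sparsely documented, but you can test it.

Keep some ligase untreated. Give another portion lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, using enough that more removes no further signal. Handle a mock identically without enzyme. Remove the phosphatase by repurification, avoiding heat and EDTA because the RING binds zinc. Then incubate portions of stripped ligase with active or kinase-dead partner and 0.2 mM ATP in kinase buffer for one hour at 30°C.

Compare phospho-signal divided by MBP signal, and auto-ubiquitination at equal input, across all samples. You can claim independence in this assay if activity persists after verified dephosphorylation. If both readouts fall and active kinase restores them, phosphorylation probably promotes activity. Staining that resists phosphatase suggests nonspecific binding or inaccessible sites.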